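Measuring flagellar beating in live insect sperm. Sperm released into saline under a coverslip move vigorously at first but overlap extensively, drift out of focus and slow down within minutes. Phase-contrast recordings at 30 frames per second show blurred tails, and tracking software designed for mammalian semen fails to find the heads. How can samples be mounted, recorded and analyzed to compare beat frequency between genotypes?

Use a shallow, sealed chamber, record at high speed, and measure frequency from kymographs of the tail. At 30 frames per second, beats above 15 Hz are aliased, and insect sperm heads are usually too slender for mammalian tracking software.

1. Dilute the sperm. Open one seminal vesicle in 10 to 20 µl of buffered insect saline containing about 0.5% BSA to reduce sticking and 5 to 10 mM glucose or trehalose. Spread gently with a pin, since pipetting breaks long tails.

2. Mount at a fixed depth. A 10 to 20 µm counting chamber, or a coverslip on spacer beads, keeps tails near focus without crushing them. Seal with VALAP or petroleum jelly, because evaporation and compression are likely causes of the slowing. If it persists, check the saline's pH and osmolality, and try leaving an air pocket.

3. Record at 200 to 500 frames per second, aiming for ten or more frames per beat. Take two-second clips with exposures of 1 ms or less, using 20× or 40× phase contrast or dark field. Cropping the sensor may make your existing camera fast enough. Otherwise, try a phone at 240 frames per second on an eyepiece adapter.

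4. Standardize temperature, male age and mating history. Film at a fixed time, such as two minutes after release, and alternate coded genotypes within each session.

5. In Fiji, draw a short line across a freely beating segment and use Reslice to make a kymograph. Divide cycles by elapsed time, or take the Fourier peak of lateral position. Intensity at a single point can give double the true frequency. You need only a short clear stretch, so tails at the edge of a tangle are usable.

6. Start with ten sperm from each of ten males per genotype over three days, treating the male as the replicate. Report the motile fraction separately.

Before comparing genotypes, film wild type every minute for ten minutes to find your stable recording window.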